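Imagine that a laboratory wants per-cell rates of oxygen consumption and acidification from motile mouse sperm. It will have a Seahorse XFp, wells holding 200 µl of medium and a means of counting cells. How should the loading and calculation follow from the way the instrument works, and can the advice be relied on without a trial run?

The instrument reads a temporary 2 µl chamber, containing 1% of an even suspension. Hence a high load, about 8 × 10⁶ per well, replaces attachment. With C sperm per µl counted afterwards, the chamber holds 2C sperm, so rate per sperm = measured rate / 2C. Dividing by the entire load would include unmeasured cells.

The arithmetic needs no trial, but evenness is assumed, so check for settling before mixing to count. Steady rates from cycle three and full oxygen recovery between readings are established for B6D2F1 sperm, yet any new sample needs a pilot. When yours confirms both, proceed unattached.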